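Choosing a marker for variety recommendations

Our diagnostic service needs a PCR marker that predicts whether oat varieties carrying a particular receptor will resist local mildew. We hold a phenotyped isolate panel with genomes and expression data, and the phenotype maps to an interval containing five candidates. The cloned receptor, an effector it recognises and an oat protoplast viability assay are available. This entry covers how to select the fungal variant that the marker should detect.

Establish the causal gene before designing primers. The interval may encode a suppressor while the recognised effector is conserved elsewhere. A marker for that effector would then predict protection even where the variety fails.

1. Locate the effector and compare its presence, sequence and expression with the phenotypes. If it lies inside the interval and explains them, target that variation. Intact expression in colonising isolates suggests suppression.

2. Clone blocked and colonising alleles of all candidates with any protein or expression difference, because small differences can matter. Remove signal peptides for intracellular recognition.

3. Confirm that receptor plus effector kills oat protoplasts, since other species may lack signalling partners. Reduce receptor DNA if it kills unaided.

4. In the first screen, test every allele with receptor plus effector (signal S), as well as with receptor alone. This is the decisive step, because a suppressor looks inactive unless death has been triggered.

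5. On the same plate, include receptor alone (B), receptor plus effector (D) and matching receptor-free wells to expose toxicity and reporter effects. Fix the effector dose and replace omitted components with a neutral construct so that dilution cannot mimic rescue.

6. Compute (S − D)/(B − D) within each preparation, since batches vary. Accept a suppressor when only the colonising allele rescues, even incompletely, and neither allele moves the baseline. Receptor-dependent death from only the blocked allele indicates recognition. Do not substitute binding or phosphorylation, which unrecognised variants can also show.

7. Design the marker to distinguish the functionally tested alleles, then check its predictions across the panel, because overexpression alone is limited evidence. Report other variants as untested. For a suppressor marker, also type the effector, since resistance still requires it.

8. Restrict recommendations to the receptor and host background tested, because a protein that suppresses one receptor can activate another.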